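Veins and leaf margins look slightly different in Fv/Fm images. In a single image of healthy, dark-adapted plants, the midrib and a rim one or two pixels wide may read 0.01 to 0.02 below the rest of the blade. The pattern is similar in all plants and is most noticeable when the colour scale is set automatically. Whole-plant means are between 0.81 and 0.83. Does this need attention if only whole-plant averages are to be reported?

No, this needs no correction, and means of 0.81 to 0.83 are typical of healthy plants. Edge pixels mix leaf with background, and the midrib has less chlorophyll and different optics, so both often read slightly low. Automatic scaling exaggerates the contrast. Even if these pixels made up a fifth of the plant, they would lower the mean by only 0.002 to 0.004.

For reporting:

1. Use the same masking rule for every plant.
2. Fix the colour scale across images, for example at 0 to 0.85.

If you later compare plants with very different leaf sizes, trim one or two pixels from the mask edges to check that any small difference holds, since small leaves have proportionally more rim.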